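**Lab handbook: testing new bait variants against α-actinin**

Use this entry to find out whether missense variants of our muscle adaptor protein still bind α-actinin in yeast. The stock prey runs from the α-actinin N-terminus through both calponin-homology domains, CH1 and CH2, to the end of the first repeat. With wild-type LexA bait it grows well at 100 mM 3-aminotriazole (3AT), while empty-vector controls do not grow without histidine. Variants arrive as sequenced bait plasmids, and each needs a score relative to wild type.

Use the stock prey as it is. A tandem CH prey needs redesigning when something within its retained domains holds binding near background. In β-spectrin, for example, it can take removal of both CH1 and the first CH2 helix to obtain a strong signal. Our prey already gives a strong signal with both domains whole, so nothing is hiding this interaction, and cutting into CH2 would only risk misfolding or stickiness.

1. **Transform each variant bait with the stock prey.** Use one yeast strain throughout, so that the bait substitution is the only variable.
2. **Include wild-type bait in every run.** Batches of medium differ, which makes an old score an unreliable reference.
3. **Pair every bait with empty prey vector, and the prey with empty bait vector.** A substitution can change how much a bait activates the reporter by itself.
4. **Pick three independent colonies per pairing and adjust the cultures to equal density.** Replicates reveal odd transformants, and matching density prevents a heavy inoculum from passing for growth.
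5. **Spot onto medium with histidine, then onto histidine-free medium with 0, 1, 2, 5, 10, 50, 100 and 200 mM 3AT.** The first plate checks viability. The series separates partial losses that would look normal without 3AT.
6. **Incubate at 30 °C and photograph all plates together after three to five days.** Record the highest concentration with growth above the matching control. A common reading time keeps slow growers from appearing to catch up.
7. **Immunoblot bait and prey in every weakened pairing.** Missing protein gives the same blank spot as a lost contact.
8. **Report each expressed variant as similar to wild type, reduced or undetectable.** Tolerance of 3AT orders the variants but does not measure affinity.
9. **Follow up important variants in muscle cells.** A variant that fails to bind in yeast may still function in its normal setting.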